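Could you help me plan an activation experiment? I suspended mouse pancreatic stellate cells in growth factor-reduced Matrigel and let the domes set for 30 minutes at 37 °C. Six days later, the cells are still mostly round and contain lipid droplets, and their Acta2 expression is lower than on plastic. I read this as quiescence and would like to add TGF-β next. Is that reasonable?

Yes, it is. Roundness can be misleading when stellate cells have been photocrosslinked into a gel, as with GelMA, LAP and 405 nm light, because that radical-generating reaction can leave them dying. Your domes set by warming alone. That source of injury is absent, so there is no reason to add an N-acetylcysteine pretreatment. Lipid storage and reduced Acta2 also fit the quiescent state that Matrigel is known to encourage.

Proceed with a standard activation experiment.

1. Prepare matched domes exactly as before, keeping passage, density, serum and Matrigel lot constant.
2. On day 6, give half of them TGF-β1, starting at 5 ng/mL, and give the rest vehicle. Keep cells on plastic as an activated reference.
3. After 48 to 72 hours, measure Acta2, Col1a1 and Ctgf against stable reference genes, and image cell shape and lipid droplets alongside your usual viability check.
4. Repeat with independent cell preparations.

Rising marker expression, especially with fewer droplets, would indicate activation. Rely more on expression than on spreading, which may be modest in such a soft matrix.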